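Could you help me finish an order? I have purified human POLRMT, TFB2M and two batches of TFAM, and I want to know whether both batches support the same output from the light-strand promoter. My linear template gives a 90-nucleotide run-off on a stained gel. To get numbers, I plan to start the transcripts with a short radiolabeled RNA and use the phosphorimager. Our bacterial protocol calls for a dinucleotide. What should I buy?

Buy the RNA trinucleotide matching +1 to +3, and label it with a 5′ phosphate. Its three bases are identical, which looks like an invitation to slip, yet POLRMT extends it efficiently and specifically into full-length RNA. The dinucleotide is the one that slips here. It can also pick up the +4 nucleotide early, making a dead end. Don't order the +2 to +4 trimer as an anchored alternative, because it primes poorly. Either substitute would probably understate output with both TFAM batches, by an amount that isn't established.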